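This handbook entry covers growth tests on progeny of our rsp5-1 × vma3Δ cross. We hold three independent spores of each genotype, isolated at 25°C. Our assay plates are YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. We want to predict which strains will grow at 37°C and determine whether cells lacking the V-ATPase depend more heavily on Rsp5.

Expect rsp5-1 alone to grow at 37°C on these plates, and the double mutant to grow very poorly. Although RSP5 is essential, this medium suppresses the allele, as it does glc7-12.

1. Spot rsp5-1 and wild type on buffered and unbuffered YEPD at 25°C and 37°C, because the evidence for suppression is limited. Mutant growth at 37°C only with buffer confirms it. Growth on both media calls for checking the strain and incubator.
2. Verify that vma3Δ spores grow poorly at pH 7.5, which confirms their V-ATPase defect.
3. Spot all four genotypes together on pH 5 plates at both temperatures. Include every spore, since background mutations can mislead.
4. Express growth relative to wild type and multiply the two single-mutant values. A double mutant well below that product indicates an interaction. Suppression helps, because a non-growing single mutant would conceal further defects.
5. Assay Rsp5 function separately before calling it restored. Cells can form colonies, possibly smaller ones, while some functions remain impaired.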